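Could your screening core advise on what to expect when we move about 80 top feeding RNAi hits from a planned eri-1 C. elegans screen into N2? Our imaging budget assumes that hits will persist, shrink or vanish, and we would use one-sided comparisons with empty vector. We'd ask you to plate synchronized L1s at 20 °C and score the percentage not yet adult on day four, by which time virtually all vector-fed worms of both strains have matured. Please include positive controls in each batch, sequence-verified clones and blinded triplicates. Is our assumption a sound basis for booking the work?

The expectation that hits persist, shrink or vanish comes from treating eri-1 as an ordinary worm with stronger RNAi. Losing ERI-1 makes silencing by ingested double-stranded RNA more effective, so returning to N2 generally gives you less knockdown of the same gene. That reasoning works when less knockdown means less of the measured phenotype, and when the two backgrounds are otherwise comparable under the assay conditions.

They do differ in other ways. The mutant lacks some endogenous small RNAs and is sterile at 25 °C. But you are working at 20 °C and scoring the development of the animals you plated, so that sterility does not enter the measurement. A difference in baseline growth could matter at an earlier time point, yet by day four virtually all vector-fed worms of both strains are adults. Some hits may depend on the endogenous small RNA defect itself, and those would shrink or vanish in N2, which you already allow for.

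The more serious question for a one-sided comparison is whether an effect could reverse. With lifespan or body size, controls sit in the middle of the possible range, and partial and severe knockdown can push in opposite directions. Your controls sit at essentially zero percent not yet adult. Even if a clone accelerated development in N2, it could not score meaningfully below vector, and you would correctly record that the delay had vanished. An occasional clone might look stronger in N2, but that is still a persisting hit, tested in the same direction with the same number of images.

Choosing the top 80 also favors clones that scored high partly by chance, so expect some shrinkage for that reason alone. This too fits your categories. Meanwhile, the positive controls would expose a failed induction batch, sequencing takes care of mistaken clones, and blinding protects the judgment between late L4 and young adult.

Your assumption is sound for this endpoint. Book the work as described, with the one-sided comparisons.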